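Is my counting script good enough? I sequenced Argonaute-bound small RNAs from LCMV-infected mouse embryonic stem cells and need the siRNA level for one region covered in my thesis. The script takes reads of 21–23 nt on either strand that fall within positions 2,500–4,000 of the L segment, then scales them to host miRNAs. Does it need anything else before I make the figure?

**Best answer:** Your script is fine for that region.

Counting by length goes wrong in LCMV when the total includes the segment ends. Those give rise to plentiful small RNAs that begin with an untemplated G and seem to form mostly without Dicer. They copurify with RISC, and although they peak at 20 nt, some are long enough to pass as siRNAs. People measuring whole segments need soft-clipped alignments to recognize them and list them separately.

Your interval lies thousands of bases from either end of the roughly 7.2-kb L segment. A short read starting at a terminus cannot land there, so a filter for those fragments would remove nothing.

Go ahead and count each qualifying read once, multiply by 1,000,000, and divide by the host miRNA reads in that library. Put the coordinates in the legend so that readers know the value is regional. As with any siRNA measurement, plot lengths for each strand and look for a peak around 22 nt. If there is none, label the reads as siRNA-sized candidates.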